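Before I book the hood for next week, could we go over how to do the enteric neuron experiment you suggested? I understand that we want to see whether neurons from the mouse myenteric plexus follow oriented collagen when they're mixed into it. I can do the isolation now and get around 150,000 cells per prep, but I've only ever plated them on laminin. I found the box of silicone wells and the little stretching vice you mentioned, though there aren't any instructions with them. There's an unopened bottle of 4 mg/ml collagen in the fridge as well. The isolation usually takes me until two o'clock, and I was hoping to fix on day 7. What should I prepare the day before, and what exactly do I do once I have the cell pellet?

Plan to release the stretch while the collagen is partly liquid. Releasing a set gel buckles fibres and can kill neurons within days, even rounded ones that initially look healthy.

The day before, sterilise the wells, coat with polydopamine for grip, and rinse. Chill tips, water, 10× PBS and 0.1 M NaOH. Rehearse without cells, checking stretch with pen marks and finding the earliest release that aligns fibres.

Stretch the wells about 30% beforehand. On ice, assuming acid-soluble collagen, mix 50 µl with 8 µl 10× PBS, neutralise to pH 7.4 and add water to 80 µl. Add the pellet in 20 µl medium, giving 2 mg/ml collagen.

Split between stretched and unstretched wells, size permitting. Release after about five minutes at room temperature (or your rehearsed time), aligning fibres perpendicular to the stretch. Then set for 30 minutes at 37 °C and add your usual medium. Change half every two days. Enteric neurons' tolerance is uncertain, so live/dead stain a spare of each on day 3. Fix on day 7 and stain for βIII-tubulin.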